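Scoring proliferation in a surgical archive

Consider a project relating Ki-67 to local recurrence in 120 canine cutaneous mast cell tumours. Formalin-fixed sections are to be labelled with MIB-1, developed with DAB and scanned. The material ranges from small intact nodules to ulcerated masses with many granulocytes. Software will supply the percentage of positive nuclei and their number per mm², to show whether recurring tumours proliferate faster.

Leukocytes might be expected merely to dilute the percentage. However, granulocytes can stain weakly and reactive stromal cells also label, so an unrestricted count may inflate both percentage and density.

Outline each tumour without its ulceration, adnexa, larger vessels and lymphoid follicles. Class inflammatory cells as under 1%, 1–10% or over 10% (marked) of tumour cells. Grade nuclei by central mean DAB, with 0 darkest and 255 lightest. Starting limits are below 70 for strong, 70–120 for moderate, 120–170 for weak and above 170 for negative.

Before scoring, identify about 100 software positives on a few inflamed slides by morphology, noting their grades. If nearly all are tumour cells, retain every positive. If other cells are frequent but seldom strong, try reporting strong nuclei per mm² alongside the usual scores. If they are often strong or cannot be identified, try KIT and Ki-67 double labelling.

Unless counting is confined to mast cells, flag markedly inflamed or stroma-rich tumours as unreliable. Because inflamed tumours may truly proliferate faster, report the recurrence analysis both with and without the marked class.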